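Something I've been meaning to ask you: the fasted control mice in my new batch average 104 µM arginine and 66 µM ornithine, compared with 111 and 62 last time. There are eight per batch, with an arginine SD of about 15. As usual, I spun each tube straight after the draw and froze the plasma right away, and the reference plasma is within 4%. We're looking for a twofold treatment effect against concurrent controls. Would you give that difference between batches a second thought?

No, that's ordinary variation between batches. With eight mice each and an SD of 15, the standard error of the difference is about 7.5 µM, so your 7 µM gap is less than one standard error. It's also only about 6%, and the reference plasma itself can move by a few percent.

Arginine slightly down and ornithine slightly up is the direction arginase would push them, but shifts this small, with immediate spinning and freezing, are no reason to suspect it. You're looking for a twofold effect against concurrent controls, so go ahead as planned. If you combine the batches, just include batch as a factor in the analysis.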